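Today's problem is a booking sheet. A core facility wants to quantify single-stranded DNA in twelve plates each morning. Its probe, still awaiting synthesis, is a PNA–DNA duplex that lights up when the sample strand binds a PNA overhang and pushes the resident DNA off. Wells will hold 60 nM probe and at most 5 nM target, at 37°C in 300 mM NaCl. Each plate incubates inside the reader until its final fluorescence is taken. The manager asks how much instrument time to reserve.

The booking depends on the rate constant, so settle that first. Borrow 10⁶ M⁻¹s⁻¹ from all-DNA displacement and you will predict about forty seconds per plate. You would then read unfinished reactions, and small timing differences would masquerade as concentration differences.

Displacing DNA from PNA is much slower, probably in part because strong PNA–DNA pairs must be broken. Under these conditions, the rate keeps rising past six overhang bases, and at ten it only approaches 10⁵ M⁻¹s⁻¹. So order ten bases.

Now calculate the time to 90% signal, t90 = 2.3/(kR), where R is the excess probe concentration. At 60 nM, the optimistic rate gives about six minutes. A planning value of 3 × 10⁴ M⁻¹s⁻¹ gives 21 minutes. Twelve plates then take over four hours before handling, and reaching 99% doubles that. One morning may not suffice.

These rates come from a narrow set of sequences. Before fixing the schedule, follow pure target for at least an hour, verify the endpoint independently, and recalculate using your own t90.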